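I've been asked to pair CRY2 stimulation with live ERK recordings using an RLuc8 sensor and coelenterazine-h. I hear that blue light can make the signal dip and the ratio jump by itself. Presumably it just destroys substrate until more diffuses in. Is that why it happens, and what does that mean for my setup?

The effect is clear: five seconds at 440 nm lowers cyan and raises yellow/cyan, with luminescence restored within two minutes. The dimming lies in the luciferase reaction. My explanation is shakier, since simple substrate loss should dim both colors alike. Light absorbed by coelenterazine-h temporarily changing RLuc8 is a candidate, though I shouldn't assume that either.

I can avoid it regardless. I'll use 490 nm, excluding 440 nm, for 100 ms at 55 µW/cm², and keep that pulse if it recruits CRY2 while sensor-only cells with substrate hold their ratio for three minutes.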